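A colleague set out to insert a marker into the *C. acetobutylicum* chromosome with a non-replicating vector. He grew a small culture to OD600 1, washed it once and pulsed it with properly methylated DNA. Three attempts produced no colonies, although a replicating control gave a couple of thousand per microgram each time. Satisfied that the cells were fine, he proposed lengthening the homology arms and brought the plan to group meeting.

His control shows that the cells are too weakly competent to test the construct. Integration requires a rare recombination event after uptake, so even cells giving millions of transformants per microgram yield only about 10–20 integrants. With his cells, empty plates are expected.

Before redesigning anything, he should harvest much earlier, at OD600 0.2–0.25, and grow 320 mL so that there are still enough cells. He should wash them twice in ice-cold anaerobic sucrose-phosphate buffer, resuspend in 1.6 mL and add DMSO to 10%. Each 590 µL portion then receives at least 10 µg of Φ3T I-methylated vector and a pulse in a chilled 4 mm cuvette at 2.0 kV, 25 µF and infinite resistance. Recovery takes four hours or more in 10 mL of 2×YTG at 37°C.

This approach comes from a single laboratory, and others have had mixed results. He should therefore repeat the replicating control first, computing colonies ÷ (µg × fraction plated), and look for a rise of orders of magnitude before judging his homology arms.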